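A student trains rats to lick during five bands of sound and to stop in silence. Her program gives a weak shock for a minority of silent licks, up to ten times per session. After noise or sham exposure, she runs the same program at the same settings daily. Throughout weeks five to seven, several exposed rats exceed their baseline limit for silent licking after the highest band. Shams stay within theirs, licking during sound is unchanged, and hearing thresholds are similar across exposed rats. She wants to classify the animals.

**When would a baseline comparison mislead her?**

It would mislead if shock had stopped after exposure, because suppression then weakens and even controls exceed their old limits.

**Does that apply here?**

It does not. She kept the same program and settings, so the mild, capped shocks continued, and her steady shams show that suppression held.

**How should she classify the rats?**

She should use her baseline limits as usual, without correction. Rats consistently above them in at least one band through weeks five to seven show lasting tinnitus-like behavior, although tinnitus itself remains unverified.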